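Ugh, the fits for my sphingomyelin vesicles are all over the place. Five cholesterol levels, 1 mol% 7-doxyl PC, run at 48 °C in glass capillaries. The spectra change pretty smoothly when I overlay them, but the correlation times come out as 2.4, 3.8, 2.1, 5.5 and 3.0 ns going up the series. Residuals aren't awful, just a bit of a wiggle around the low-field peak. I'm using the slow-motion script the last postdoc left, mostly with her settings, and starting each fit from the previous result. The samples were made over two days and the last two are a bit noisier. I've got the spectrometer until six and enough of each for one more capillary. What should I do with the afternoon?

Spend the first hour refitting. Smoothly changing spectra with jumping correlation times point to the fit, so save your spare samples for now.

- Most likely, correlation time is trading off against order and linewidth, and chained starts carry the error along. Fit each spectrum independently from 1, 3 and 6 ns, with one shared linewidth. Different answers with similar residuals confirm this.
- The inherited model may be wrong. Vesicles need an ordering potential averaged over membrane orientations (MOMD), with doxyl tensors and your actual microwave frequency.
- If the low-field wiggle survives, mainly at intermediate cholesterol, you may have two environments. Try a second component last.

Meanwhile, plot outer splitting and central linewidth against cholesterol. If both are smooth, with no step between preparation days, use the spectrometer to average the two noisy samples longer, since four times the scans halves the noise. If there is a step, run fresh capillaries from either side of it back to back.

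Allow ten minutes at 48 °C, keep modulation around 1 G and power below saturation, and match the original settings where possible. Before six, repeat one good sample to estimate reproducibility.

If the times still wander, report order parameters from the splittings, since cholesterol often changes order more than rate.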